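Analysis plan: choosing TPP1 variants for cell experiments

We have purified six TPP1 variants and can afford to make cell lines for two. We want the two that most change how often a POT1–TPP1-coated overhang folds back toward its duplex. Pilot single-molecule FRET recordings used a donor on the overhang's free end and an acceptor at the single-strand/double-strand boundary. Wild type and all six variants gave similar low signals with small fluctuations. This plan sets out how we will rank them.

Ranking must wait until we know that the labels can see folding back. A tip that approaches the duplex away from the boundary may barely change this signal, making very different variants look alike.

We will first test wild type with the same tip donor and acceptors 0, about 4 and about 8 bp inside the duplex. These small moves change both the dye's depth and its helical face, and can greatly enlarge excursions. For each construct, we will obtain bare and bound baselines and inspect hundreds of traces under matched conditions, using frames of at most 100 ms.

The placement with the widest reproducible range among dynamic traces will become the assay, whatever its depth. We will verify that events survive washout, are independent of protein concentration, and come from complexes that resist competitor DNA.

Variants will then be ranked by event frequency, with dynamic fractions reported alongside. Any that look quiet will be retested at the other positions, since their tips may simply land elsewhere. If every placement stays quiet, we will leave them unranked.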